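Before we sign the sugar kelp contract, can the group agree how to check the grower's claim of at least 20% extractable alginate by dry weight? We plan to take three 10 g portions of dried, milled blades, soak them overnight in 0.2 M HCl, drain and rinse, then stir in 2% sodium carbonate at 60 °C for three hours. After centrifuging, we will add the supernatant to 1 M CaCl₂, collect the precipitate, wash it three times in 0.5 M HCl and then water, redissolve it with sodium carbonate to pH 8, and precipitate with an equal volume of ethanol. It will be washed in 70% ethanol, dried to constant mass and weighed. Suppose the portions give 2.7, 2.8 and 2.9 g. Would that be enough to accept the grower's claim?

Those weights mean yields of 27, 28 and 29%, but close agreement would not expose a shared contaminant, so I need to work out what else could reach the balance.

Mannitol and sea salts dissolve in the first soak and are drained away, along with much of the laminarin and fucoidan. Cellulose stays in the centrifuge pellet. Most remaining soluble material should stay in the liquid when calcium gels the alginate.

The step that gives me pause is carbonate extract meeting 1 M calcium chloride, because that will precipitate chalk along with the alginate. But the chalk next meets three washes in 0.5 M HCl, which dissolve it and release carbon dioxide, while the alginate stays behind as insoluble alginic acid. Water then removes the acid and calcium salts. Could the second carbonate addition put mineral back? It stops at pH 8, so little excess should remain, and the aqueous ethanol steps should remove most residual salt. Drying to constant mass deals with solvent and nearly all the water.

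The product is sodium alginate, whereas the grower might mean alginic acid. Using residue masses of 176 and 198, even the lowest yield converts to 24% as the acid. Some protein or phenolics may persist, but they would have to make up more than a sixth of that product to pull it below 20%, or about a quarter on the sodium basis. I find that unlikely after this purification. Incomplete extraction, handling losses and any moisture in the starting powder would all make the measured yield too low, which only strengthens a pass.

I am confident that the margin covers the plausible errors for the kelp sampled. With 2.7, 2.8 and 2.9 g, I would accept the grower's claim.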